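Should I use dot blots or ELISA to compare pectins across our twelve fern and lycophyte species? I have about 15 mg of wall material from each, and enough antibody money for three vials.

I would use ELISA. Twelve species fit comfortably on plates, 15 mg is plenty, and dilution curves give more defensible comparisons than spot intensities. Spend the money on LM19 for largely unesterified homogalacturonan, LM5 for galactan and LM6 for arabinan. All three use one anti-rat HRP secondary. If esterification is your main question, swap LM6 for LM20 and judge it from the CDTA extracts, since alkali strips esters.

Weigh three 3 mg portions per species, keeping the rest in reserve. Extract each with 300 µl of 50 mM CDTA at about pH 7, then 300 µl of 4 M NaOH with 0.1% sodium borohydride, shaking for two hours each. Neutralise the alkali fraction and test both with LM19, LM5 and LM6, because pectin extractability varies between species. Spikemosses (Selaginella) release these pectins mainly in NaOH, so CDTA alone would miss most of their signal. Your other species may or may not do the same.

Pilot fivefold dilutions from 1:20, coating overnight at 4°C. Block with 3% milk in PBS, then use primaries at about 1:20 and secondary at 1:1,000 to 1:5,000. Put blanks and a pooled reference extract on every plate, and compare only readings below saturation. Fern extracts are often rich in phenolics, so include no-primary wells and spike any brown ones with pectin to check for suppression.

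Dot blots are better if you only need presence or absence, lack a plate reader, or suspect that an extract coats plastic poorly. Either way, compare species within each antibody, since signals from different antibodies are not on a common scale.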